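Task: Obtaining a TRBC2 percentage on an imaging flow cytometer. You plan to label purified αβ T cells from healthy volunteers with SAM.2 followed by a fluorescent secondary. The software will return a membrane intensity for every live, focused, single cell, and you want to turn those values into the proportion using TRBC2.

Risk: Thresholding can undercount. In conventional flow, indirect SAM.2 detects fewer cells than JX1.1. Laboratories' results differ, so check on your imager.

Check: Add JOVI.1 for TRBC1 and examine several healthy donors. Numerous double negatives despite clear TRBC1 staining suggest missed TRBC2+ cells. Excluding them leaves bias.

Action: Select the reagent giving two distinct clusters with few cells outside them, and count against all αβ T cells. Always stain both chains for patients. Lacking a validated pair, report the TRBC1-negative share as inferred, and only for healthy cells showing two clean peaks.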